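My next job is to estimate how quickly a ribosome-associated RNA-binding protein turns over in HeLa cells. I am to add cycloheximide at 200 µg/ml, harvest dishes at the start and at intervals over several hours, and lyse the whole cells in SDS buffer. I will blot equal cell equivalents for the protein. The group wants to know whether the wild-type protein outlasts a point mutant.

The dose and duration make me pause for a moment. An hour at this concentration can sharply reduce proximity ligation dots between a tagged RNA-binding protein and phospho-rpS6 in HeLa cells. If I were stabilizing ribosomes for that assay, I would use 100 µg/ml for 15 minutes and compare with drug-free cells.

But what am I measuring? My SDS lysate contains the protein whether it was on a ribosome or free in the cytoplasm. Neither its distance from rpS6 nor the phosphorylation of rpS6 enters the readout. If the protein becomes less abundant, that is precisely what I am trying to record. I also need synthesis blocked throughout, so cutting the exposure to a quarter of an hour would defeat the experiment.

I will keep the bands within the linear range, check loading, and express each time point as a fraction of its own starting band. Then I can compare the decay curves for wild type and mutant. I am running the chase as written.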